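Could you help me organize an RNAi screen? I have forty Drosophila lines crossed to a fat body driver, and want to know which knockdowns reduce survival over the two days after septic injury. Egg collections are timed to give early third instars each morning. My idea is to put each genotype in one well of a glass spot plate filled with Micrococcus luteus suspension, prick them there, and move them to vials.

Use the bacterial wells only for a brief dip, then transfer each genotype into mineral oil and prick it there. Larvae pierced in watery liquid often expel their organs, and those casualties could masquerade as screen hits. Bacteria on the cuticle still enter under oil.

Give each batch, including sterile and unpricked controls, ten minutes in oil on ice before it goes into food vials. Exclude animals with protruding tissue.

The improvement has not been measured, so first establish yield and bacterial dose with your driver control.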